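A wastewater analyst would naturally assume that polymer carbon disappearing from solution has been consumed by sludge microbes. Yet much can disappear without being metabolised, probably because fragments adhere to sludge or glass. Oxygen uptake gives the sounder answer. A measurement that lumps several contributions together overstates whichever one it is reported as.

Users of our blotting service face a related choice.

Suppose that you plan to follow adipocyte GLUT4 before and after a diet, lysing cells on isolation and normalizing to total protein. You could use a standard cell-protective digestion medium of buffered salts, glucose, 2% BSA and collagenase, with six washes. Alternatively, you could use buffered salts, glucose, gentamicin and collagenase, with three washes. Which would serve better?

Total protein is also a lumped measurement, so foreign material raises it unnoticed. Cellular protein corresponds to the carbon really consumed, and leftover albumin to the carbon that merely vanished. The first recipe would therefore understate GLUT4, and changing carryover between visits could resemble a diet effect. Blots have an additional hazard, as antibodies can bind albumin at 60–65 kDa, near GLUT4 at about 54 kDa.

The analyst can switch readouts, but switching your reference would leave that false band. We recommend the second recipe, because three extra washes cannot be trusted to remove BSA. Digest with 0.05% collagenase I for 45–60 minutes at 37°C, and wash in DPBS with 5 mM glucose and 50 µg/mL gentamicin. Yield looks comparable on scant evidence, so confirm it with a spare biopsy, then keep every buffer BSA-free at both visits.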